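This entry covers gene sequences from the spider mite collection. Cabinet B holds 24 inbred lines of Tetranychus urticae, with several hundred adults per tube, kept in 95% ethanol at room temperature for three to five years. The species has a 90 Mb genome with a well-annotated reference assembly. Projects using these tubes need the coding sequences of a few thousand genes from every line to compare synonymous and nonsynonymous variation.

Use ordinary whole-genome DNA sequencing. Trying RNA first from ethanol-stored animals pays off when a large, unsequenced genome makes genes costly to recover from DNA. This mite's genome is small and already annotated.

1. Extract DNA from pooled adults of each line, because one mite yields very little.
2. Check fragment sizes and prepare shotgun libraries, shearing less if storage has already broken the DNA.
3. Sequence to about 30-fold coverage, which is inexpensive at this genome size.
4. Map reads, call variants and extract coding sequences, since the reference supplies the exon boundaries.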